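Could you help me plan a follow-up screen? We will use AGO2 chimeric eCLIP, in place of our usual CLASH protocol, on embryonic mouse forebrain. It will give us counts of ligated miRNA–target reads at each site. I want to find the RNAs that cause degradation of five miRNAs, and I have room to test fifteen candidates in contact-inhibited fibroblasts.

Keep low-count sites in the running. In embryonic mouse CLASH, abundance poorly identifies which conserved, well-paired sites drive decay in fibroblasts, and you should plan for that with eCLIP chimeras too.

Capture your five miRNAs with probes, filter for conservation and seed plus 3′ pairing, and sort by 3′ binding energy. This sorting isn't proven better, and findings on counts vary by lab, so check how both measures place established triggers in your libraries. Then knock down each miRNA's three best expressed candidates and confirm hits by deleting their sites.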